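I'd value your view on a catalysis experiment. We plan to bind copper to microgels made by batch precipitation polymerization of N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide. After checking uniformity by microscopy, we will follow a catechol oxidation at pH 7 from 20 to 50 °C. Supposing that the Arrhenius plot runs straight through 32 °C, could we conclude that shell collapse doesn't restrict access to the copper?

That inference rests on a structure deduced from reaction rates: fast monomer inside, slow monomer outside. But a monomer that loses the race may never be incorporated at all. And finding no effect of a switch tells you little until you know that the switch is there.

Your ligand is the fast monomer, and VCL is the switch. Bare ligand particles could bind copper, catalyze the oxidation and give a straight plot. You would then be claiming that substrate passes freely through a shell you never made.

Your recipe makes that a serious possibility. At this feed, short-spacer pyrazole methacrylamides can exclude VCL and form uniform particles of nearly pure comonomer, whose size doesn't respond to heat. More pyrazoles per monomer worsen the enrichment. Probably the rings crowd the backbone and make it too hydrophobic for VCL, although that hasn't been proved.

Test the support before adding copper, since copper(II) would broaden the NMR signals. Put a weighed, dialyzed, dried sample in deuterated chloroform with a known amount of benzyl benzoate, integrate a free pyrazole peak above 6 ppm, and get VCL by difference. Compare diameters in water at 20 and 50 °C as well. If VCL and shrinkage are both missing, remake the support with a long-spacer pyrazole methacrylate, or reduce the enrichment by adding your ligand about three minutes after initiation. Interpret the kinetics only once the copper-loaded particles shrink on heating and swell again on cooling.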